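A hasty reader who sees two maps showing no regulatory protein at a gene concludes that the protein acts there indirectly. Yet maps made by crosslinking proteins to DNA and retrieving them with antibodies tend to miss the same occupied sites near transcription starts, possibly because other machinery gets in the way.

Similarly, two drugs against the enzyme calcineurin can barely slow a tolerant fungus, although deleting the enzyme hurts it considerably more. Both drugs possibly fail to build up in the cell or to find enough partner protein. In each case, one weakness can spoil both tests, so their agreement is worth less than it appears.

**Exercise**

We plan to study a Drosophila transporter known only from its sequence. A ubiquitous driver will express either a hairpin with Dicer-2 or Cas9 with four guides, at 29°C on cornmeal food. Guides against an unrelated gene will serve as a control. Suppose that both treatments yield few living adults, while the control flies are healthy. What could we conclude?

**Solution**

Both experiments rest on a single outcome with many possible causes, and a fault at such a shared point passes through both unnoticed. The two reagents correspond to the two maps or drugs, and the survival count to their common weakness. The match is imperfect, since these reagents work differently, but separate side effects can still each kill flies. The error here would therefore overstate the gene's importance. Healthy controls clear only the control guides.

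We could conclude that the reagents reduce survival, with a requirement unconfirmed, because RNAi and somatic CRISPR can agree on sickness that nulls lack. Make two independent germline deletions and compare trans-heterozygote counts at 29°C with Mendelian expectations, inverting vials so that stranded adults are not scored as earlier deaths. Matching lethality supports a requirement. If the nulls thrive, express each reagent in them: continued deaths indicate an artifact, whereas compensation predicts that they will be spared.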